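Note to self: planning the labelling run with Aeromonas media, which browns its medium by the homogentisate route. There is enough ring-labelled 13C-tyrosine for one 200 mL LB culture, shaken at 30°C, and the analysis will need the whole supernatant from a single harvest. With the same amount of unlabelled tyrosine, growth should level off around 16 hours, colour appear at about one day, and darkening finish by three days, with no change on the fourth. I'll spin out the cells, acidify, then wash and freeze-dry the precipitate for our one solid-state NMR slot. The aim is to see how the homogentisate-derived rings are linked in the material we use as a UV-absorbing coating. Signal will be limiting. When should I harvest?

There is one culture, one harvest and one NMR slot, so the timing has to deliver as much labelled, acid-precipitable polymer as possible in the form used for the coating. Growth ends around sixteen hours, but colour only appears at about twenty-four and takes another two days to finish. Pigment formation is evidently the slow step, as expected when secreted homogentisate must oxidise and couple in the medium.

At one day, much of the label would still be in tyrosine, homogentisate or small oligomers, which would be lost in the acid supernatant and washes. That loss is expensive, because halving the labelled material requires four times the acquisition time for the same signal quality. By three days the darkening should be complete, and a fourth offers no evident gain.

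Waiting could let the label spread into other compounds, but that requires ring cleavage and reuse of the fragments. A strain that accumulates this pigment is diverting substantial homogentisate away from cleavage, and most biomass is made before colour appears, so I expect labelled background to be minor. Unlabelled tyrosine from LB will dilute the enrichment, but the two forms are consumed together, so an early harvest would not help.

Older cultures also release protein that can precipitate with the pigment. Its carbon should be mostly at the natural one percent abundance, against tens of percent in the pigment rings, so modest contamination mainly costs rotor space, although some labelled tyrosine will be in it. Continued oxidation might alter the linkages, but mature pigment is what goes into the coating. An early sample would be both weaker and less representative.

I will harvest the whole culture at about 72 hours. My only check will be the absorbance of a few diluted microlitres of cleared medium at 64 and 72 hours, to confirm that this flask has levelled off on schedule before I spin it down. I am fairly confident in that timing, though it cannot guarantee that every linkage will be resolved in the spectrum.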